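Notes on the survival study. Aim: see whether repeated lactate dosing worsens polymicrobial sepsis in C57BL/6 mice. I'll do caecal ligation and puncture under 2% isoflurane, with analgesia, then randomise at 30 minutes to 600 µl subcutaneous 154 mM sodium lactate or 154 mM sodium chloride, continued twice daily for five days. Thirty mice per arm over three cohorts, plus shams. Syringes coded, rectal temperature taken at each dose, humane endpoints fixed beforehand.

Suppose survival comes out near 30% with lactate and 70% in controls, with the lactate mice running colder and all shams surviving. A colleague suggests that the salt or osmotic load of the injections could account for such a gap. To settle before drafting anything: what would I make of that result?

The colleague's explanation requires the two arms to receive different salt or osmotic loads. Each injection delivers about 92 µmol of sodium in the same volume, and both solutions are nominally 308 mOsm/l, close to isotonic. Any burden from sodium or fluid is therefore shared. Metabolism of lactate does not leave extra osmoles behind, since it essentially replaces one anion with bicarbonate. A 40-point survival gap from osmotic stress would need a substantial mismatch, such as a hypertonic lactate solution compared with normal saline, and this design has none.

What does differ is the anion, and with it the acid-base effect. Each dose supplies roughly 3.7 mmol/kg of potential bicarbonate to a 25 g mouse, while controls receive chloride. To explain the result, this would have to cause dangerous alkalosis, or chloride would have to be strongly protective. Neither is likely with subcutaneous doses spaced hours apart in animals prone to metabolic acidosis. If anything, the chloride load would be expected to disadvantage the controls. Blood gases would help with a later claim about mechanism, but the treatment comparison does not depend on them.

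The lower temperatures fit more severe sepsis, since septic mice typically become hypothermic as they deteriorate, although they do not show whether cooling is a cause or a consequence. Sham survival indicates that the anaesthesia and laparotomy were not lethal in themselves.

The result should be read as evidence that repeated sodium lactate worsens survival in this model, with about 9 of 30 mice surviving against 21 of 30. Salt or osmotic load is not a credible explanation. The draft can report increased mortality and greater hypothermia relative to saline matched for volume, sodium and osmolarity, without an additional osmotic control.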